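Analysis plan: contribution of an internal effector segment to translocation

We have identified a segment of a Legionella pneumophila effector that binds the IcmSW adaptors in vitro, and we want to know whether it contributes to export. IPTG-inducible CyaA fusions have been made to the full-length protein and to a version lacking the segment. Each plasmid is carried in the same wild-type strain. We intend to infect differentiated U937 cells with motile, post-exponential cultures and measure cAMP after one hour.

The post-exponential harvest will go ahead as proposed. That timing causes trouble when a comparison includes ΔicmS bacteria, which degrade the coupling protein DotL on entering stationary phase and then export even adaptor-independent effectors poorly. Such comparisons need early induction and a late exponential harvest. Here, both fusions are in wild-type cells. Removing part of the effector leaves IcmS available to protect DotL, so there is no reason to move the harvest.

We will induce the cultures in parallel, collect them at the same motile stage, wash them, and spin equal numbers onto the host cells. An immunoblot for CyaA will establish whether both fusions are intact and similarly abundant. A secretion-deficient strain will provide the background reading.

For each independent experiment, we will calculate (shortened fusion cAMP − background) / (full-length fusion cAMP − background), and report the mean and spread. A ratio well below one at comparable expression will indicate that the segment contributes to export. It will not alone prove that lost adaptor binding is responsible, since a deletion can also alter folding.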